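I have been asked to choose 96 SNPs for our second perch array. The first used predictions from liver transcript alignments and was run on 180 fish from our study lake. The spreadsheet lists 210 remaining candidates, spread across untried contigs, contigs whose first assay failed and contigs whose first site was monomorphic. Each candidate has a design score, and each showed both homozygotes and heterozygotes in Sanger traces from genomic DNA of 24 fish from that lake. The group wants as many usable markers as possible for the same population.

I should rank these candidates by design score in the usual way, letting contigs from all three groups compete equally.

I did consider moving the monomorphic contigs to the bottom. That matters when the transcript alignment is the only evidence for the next SNP. A few erroneous reads, or one rare haplotype, can create several predictions along a contig, so finding no variation at one site makes the others doubtful. In that situation I would expect about a third fewer markers per assay from those contigs.

Here, though, every candidate has already shown all three genotypes in genomic DNA from the lake we will be sampling. These sites vary, whatever went wrong with their neighbours. Demoting them would only swap good assays for poorer ones. What remains uncertain is whether each assay will work, which is what the design score helps to predict.

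My steps are these.

1. I will check the oligo sites against the genomic traces and remove designs disrupted by an intron or another variant. On contigs with an earlier failure, I will also stay clear of the old oligo sites.
2. I will make the routine check for paralogs, setting aside loci with observed heterozygosity above about 0.9.
3. I will sort the remainder by design score and take the top 96, using one per contig where possible to avoid redundant markers.
4. I will include some of the sequenced fish on the plates, so that I can check the clusters against known genotypes.
5. After the run, I will calculate yield as the fraction of assays that work multiplied by the fraction of those that are polymorphic.

The second fraction should be close to one, so I expect nearly as many markers as working assays.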